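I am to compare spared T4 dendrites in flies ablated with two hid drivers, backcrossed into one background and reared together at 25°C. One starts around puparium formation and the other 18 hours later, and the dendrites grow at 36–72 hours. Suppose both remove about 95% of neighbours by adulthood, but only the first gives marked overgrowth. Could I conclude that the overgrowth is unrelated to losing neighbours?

I'd normally suspect strain or rearing differences, but the backcrossing and shared conditions make those unlikely.

The argument treats two interventions as equal because they finish equal. Coverage changes with time, however, and whatever is still untouched at the critical moment can maintain normal function. I remember that a reporter in mouse hearts marks nearly all activated fibroblasts late after injury but few early on, probably because it is slow to appear.

My later driver may similarly look complete only in retrospect. Its lingering neighbours would probably hold dendrites back, and I'd discard the more informative result as an artefact.

So the conclusion wouldn't follow. Hid takes days to remove these neurons, and half their membrane signal can remain over 50 hours after onset. Matching adult ablation can hide very different pupal ablation. I'll coexpress membrane GFP and measure it against a neuropil counterstain at 36, 54 and 72 hours, with controls for each age. If masking explains the difference, the early driver should leave clearly less. I'll rely on whichever removes more during growth, once I've confirmed normal layers and input targeting.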